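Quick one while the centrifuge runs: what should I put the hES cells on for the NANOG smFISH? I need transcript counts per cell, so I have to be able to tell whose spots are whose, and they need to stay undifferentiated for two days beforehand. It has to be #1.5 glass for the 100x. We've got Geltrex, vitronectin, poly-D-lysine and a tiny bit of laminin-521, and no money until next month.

Use the laminin-521. hES cells attach well to it on glass and spread into a flat, undifferentiated monolayer, which makes spots much easier to assign. An 8-well #1.5 chambered coverglass needs only about 1.5 µg per well: 150 µl at 10 µg/ml in PBS with calcium and magnesium, overnight at 4°C or two hours at 37°C. Don't let it dry.

Seed Accutase-dissociated cells in your usual medium, trying 10,000 and 25,000 per cm² to get small, flat groups by day two. If you use 10 µM Y-27632, remove it the next morning so they have a full day without it. Feed daily and fix in 4% formaldehyde for ten minutes.

They'll still touch, so add a boundary marker, since DAPI alone won't tell you whose cytoplasm is whose. Fluorescent WGA works if someone has some, applied after fixing but before permeabilising, in a channel well away from your probe. Check on a spare well that it survives hybridisation, and take z-stacks through the whole cell, about 0.3 µm apart.

For mostly separate cells, also try a poly-D-lysine well at 10,000 per cm² in mTeSR, keeping 10 µM Y-27632 in throughout. The inhibitor loosens their junctions and lets them attach and stay undifferentiated there. It's less established and could shift NANOG counts, so check attachment on your glass, stain for OCT4 and compare counts with the laminin wells.

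If the laminin won't stretch, use Geltrex at 1:100 for an hour at 37°C, accepting tighter colonies and possibly more background. Vitronectin is less dependable on glass.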